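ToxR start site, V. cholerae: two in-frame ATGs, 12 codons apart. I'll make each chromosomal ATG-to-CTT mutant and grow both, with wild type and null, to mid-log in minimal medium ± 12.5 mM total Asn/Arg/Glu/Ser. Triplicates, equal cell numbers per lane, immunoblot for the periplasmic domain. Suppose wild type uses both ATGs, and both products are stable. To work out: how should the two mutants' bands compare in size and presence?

Let's draw the two products. They share a reading frame and a C-terminus, so our periplasmic antibody sees both. One has 12 extra N-terminal residues, roughly 1.3 kDa on a protein in the low 30s. Changing the first ATG removes the long form's start. Changing the second removes the short form's start and puts a leucine in place of an internal methionine in the long form.

Now imagine that we assign the bands wrongly, although the null is blank and wild type looks fine. Those controls wouldn't reveal initiation at the substituted CTT or at a cryptic start nearby. To fool us, though, that initiation would have to approach the output of a real start. CTT differs from ATG at two positions and pairs very poorly with initiator tRNA, unlike GTG or TTG, so we expect a trace at most. A cryptic start would need the right frame and a well-placed ribosome-binding site, and nothing here points to one. Substantial use of either should also leave an extra band in a mutant.

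We could also mistake two merged bands for one species. The size difference is about 4%, which a short run could blur but a long, lightly loaded gel should resolve. Running the mutants side by side, with a mixture of their lysates next to them, shows whether we have that resolution.

So we expect both mutants to retain ToxR, each as a single band. The first-ATG mutant gives the smaller form, and the second-ATG mutant gives the form roughly 1.3 kDa larger. These line up with the lower and upper bands of a close wild-type doublet, and the null shows neither. The amino acids may change abundance, but should leave these positions unchanged. The two bands needn't be equally intense, because the starts may differ in efficiency and the mutations may alter ribosome loading.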